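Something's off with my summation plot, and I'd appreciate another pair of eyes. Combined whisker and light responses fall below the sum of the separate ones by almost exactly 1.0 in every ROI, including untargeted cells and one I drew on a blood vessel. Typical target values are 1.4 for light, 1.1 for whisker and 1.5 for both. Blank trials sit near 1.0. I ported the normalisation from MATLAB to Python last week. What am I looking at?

You're almost certainly looking at F/F0 rather than ΔF/F, with the subtraction lost in the port. Every response then carries a baseline of 1, so adding two responses counts it twice while the combined trial counts it once. That gives a deficit of 1.0 everywhere, including the vessel, and explains why blanks sit at 1 instead of 0.

Subtract 1 from your typical values and you get 0.4 for light, 0.1 for whisker and 0.5 for both, so those targets are summing linearly.

Look for F / F0 where you meant (F - F0) / F0, or for a later baseline subtraction in the MATLAB code that never made it across. Fix it there, then run one session through both versions and compare the traces. Blanks and the vessel's summation error should now sit near zero. If small differences remain, check the baseline window, since Python indexes from zero and excludes the end of a slice.

Regenerate anything processed since the port, especially response ratios and cells selected by a fixed threshold, as the offset will have distorted those too.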